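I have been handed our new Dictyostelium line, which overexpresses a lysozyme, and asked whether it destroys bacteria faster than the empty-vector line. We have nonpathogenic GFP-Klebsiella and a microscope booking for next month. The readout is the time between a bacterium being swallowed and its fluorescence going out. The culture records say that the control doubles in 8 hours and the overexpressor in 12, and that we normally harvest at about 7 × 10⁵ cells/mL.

What would a positive result look like? At our usual density, I should expect the control to finish in 3–5 minutes, which is only six to ten frames. Even a helpful enzyme could barely improve on that. My first job is therefore to slow the control. Growth to 2–5 × 10⁶/mL should stretch destruction roughly three- to sixfold.

I will start with the control alone, harvested at 0.7, 2, 3.5 and 5 × 10⁶/mL. I want the lowest density that gives a median of 15–20 minutes with normal crawling and feeding. I cannot skip this, because the effect is unexplained and known from only one amoeba background and one bacterial strain. I will fix the density before looking at the overexpressor.

Next, both flasks must arrive there together, since a denser control would hand me a false positive. The seeding density is target/2^(t/d), with growth time t and doubling time d. If I choose 3.5 × 10⁶/mL after 24 hours, I need 4.4 × 10⁵/mL for the control and 8.8 × 10⁵/mL for the overexpressor.

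I will wash cells and bacteria in pH 6 phosphate buffer with 100 mM sorbitol, then add one amoeba per three settled bacteria. I will film every 30 seconds for two hours, taking five planes 3 µm apart so that I do not score defocusing as destruction. I will budget for eight independent experiments, each with both lines and about 30 bacteria per line.

For each experiment, I will draw Kaplan–Meier curves from engulfment, censor bacteria still glowing when tracking ends, and take the areas over 0–75 minutes. My replicate value is 100 × control area / overexpressor area, and above 100 means faster.

Before believing it, I must confirm that controls stayed slow, that differences do not follow harvest counts, and that phagocytosis and macropinocytosis are similar. My conclusion will cover dense cultures only.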